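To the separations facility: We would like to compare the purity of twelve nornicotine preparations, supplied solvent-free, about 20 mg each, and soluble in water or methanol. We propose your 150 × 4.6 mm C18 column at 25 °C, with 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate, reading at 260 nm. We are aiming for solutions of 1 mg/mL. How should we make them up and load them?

You needn't fear running short of material, as 20 mg allows many repeat analyses. The choice needs care because your compound will owe most of its retention to something present at only a few millimolar. Methods of that kind can lose their peak shape when a plug of different liquid passes through, even one far smaller than the customary limit. A local disturbance of the additive is one proposed explanation, but the cause remains open.

For you, the additive is hexafluorophosphate, and the tempting solvent is methanol. Nicotine at this salt level can produce a differently distorted peak on successive 1 µL methanol injections, each under 0.1% of the void volume. We can only suspect that nornicotine does likewise. If it does, good preparations could look impure, and their ranking could change on repetition.

Since your material comes without solvent, please dissolve it, and your standard, directly in mobile phase. We suggest making that mobile phase with 20 mM salt in the aqueous component, and starting with 1 µL injections. Should the runs prove too long, we will add acetonitrile or warm the column before considering less salt. If you later need to use methanol at 5 mM, we would try 0.5 µL, which works for nicotine. Send one preparation ahead of the others, so that we can superimpose six runs at the full 1 mg/mL and confirm that width, tailing and any shoulders repeat.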